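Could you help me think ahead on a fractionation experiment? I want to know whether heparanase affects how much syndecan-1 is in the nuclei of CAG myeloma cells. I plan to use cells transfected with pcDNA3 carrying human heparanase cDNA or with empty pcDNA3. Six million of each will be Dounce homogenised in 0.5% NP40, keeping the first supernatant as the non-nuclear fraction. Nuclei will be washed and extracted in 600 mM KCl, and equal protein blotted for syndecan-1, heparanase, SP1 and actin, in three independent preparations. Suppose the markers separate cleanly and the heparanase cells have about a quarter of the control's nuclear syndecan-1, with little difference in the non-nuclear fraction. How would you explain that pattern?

The informative detail is that nuclear syndecan-1 falls while the non-nuclear pool barely changes, which points to altered localisation more than reduced expression. Could transfection itself do that? Both lines carry the same backbone and underwent the same procedure, so those effects are shared and are unlikely to produce a fourfold difference. Clean SP1 and actin separation also argues against unequal fractionation.

I would conclude that heparanase lowers nuclear syndecan-1. The likely explanation is that it trims the heparan sulfate chains that help syndecan-1 enter or stay in the nucleus. Because the nuclear pool is probably small, its loss need not visibly change the rest. A catalytically inactive heparanase mutant would test whether cleavage is required.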